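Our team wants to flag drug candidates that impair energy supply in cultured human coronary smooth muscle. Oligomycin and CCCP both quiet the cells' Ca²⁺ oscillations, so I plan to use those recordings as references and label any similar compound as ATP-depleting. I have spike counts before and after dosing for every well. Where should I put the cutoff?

Validate the label before choosing a cutoff. Oligomycin can quiet oscillations through reactive oxygen species (ROS), resembling CCCP for a different reason, so your screen could mislabel oxidants as ATP-depleting. Not every laboratory sees this, so test your cultures.

Dose both references and vehicle with and without 10 µM MitoTEMPO, which scavenges mitochondrial oxidants. Read total ROS and superoxide, and compare 1 − after/before across independent cultures. If MitoTEMPO lowers ROS and restores spiking, that reference cannot define an ATP cutoff. Call hits oscillation inhibitors until they have had the same test and a direct ATP assay.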